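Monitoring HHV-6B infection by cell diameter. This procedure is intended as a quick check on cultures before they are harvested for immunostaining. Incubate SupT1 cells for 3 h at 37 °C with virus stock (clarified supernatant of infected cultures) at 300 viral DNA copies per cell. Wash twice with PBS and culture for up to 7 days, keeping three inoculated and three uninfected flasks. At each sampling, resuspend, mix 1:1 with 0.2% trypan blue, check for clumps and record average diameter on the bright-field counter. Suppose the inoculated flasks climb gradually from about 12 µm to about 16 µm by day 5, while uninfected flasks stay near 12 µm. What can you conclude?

Going from 12 to 16 µm corresponds to roughly a 2.4-fold increase in volume, which is substantial and fits the ballooning that HHV-6B produces in SupT1 cells. The main alternative to consider is that the inoculum enlarged them without replicating, since a heavy dose of virions can fuse cells directly, and clarified supernatant also carries soluble factors from the producer culture.

Your time course argues against that. Direct fusion should appear within hours, then level off or fade as unaffected cells divide. To explain your result, it would have to keep building for five days after a three-hour exposure and two washes, which also remove most soluble material. And 300 DNA copies per cell represents far fewer infectious particles than the number suggests. A gradual rise over days is much better explained by viral gene expression, replication and spread.

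Clumps or deteriorating cultures could also shift the counter's average, but you check for clumps, and the uninfected flasks show that culture age and instrument drift aren't moving the reading. Trypan blue lets you distinguish dead cells, so use the live-cell diameter if your counter reports it. Neither effect is likely to account for a steady 4 µm rise.

You can conclude that the inoculated cultures are developing the expected cytopathic effect, most likely from productive HHV-6B infection, and that diameter is a reasonable quick check before harvest. The average won't give you a titre or the percentage infected, because a minority of very large cells can produce the same mean as many moderately enlarged ones. Harvesting around day 5 is sensible provided viability remains adequate, and the immunostaining you already plan will show what fraction of cells express viral antigen.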